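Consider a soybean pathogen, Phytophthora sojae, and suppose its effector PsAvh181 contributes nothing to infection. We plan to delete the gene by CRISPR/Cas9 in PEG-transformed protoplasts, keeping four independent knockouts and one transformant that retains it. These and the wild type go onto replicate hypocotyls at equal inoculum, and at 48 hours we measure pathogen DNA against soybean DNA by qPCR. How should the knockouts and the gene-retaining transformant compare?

If the effector contributes nothing, any difference has to come from how the lines were made. Protoplasting, selection and regeneration can leave individual P. sojae lines slow-growing or less virulent, and that would lower pathogen DNA at 48 hours. Your gene-retaining transformant went through the same process, though, so a general cost should affect it too. To mimic a gene effect, incidental damage would have to hit all four independent knockouts while sparing that control. One weak line is quite plausible, but four similarly weak lines are much less so. A recurring off-target cut could affect them together, but nothing here suggests one, and it would also have to hit something that matters for infection.

Having only one retaining line means its own quirks could shift the comparison. The wild type helps you recognise that, and colony growth on plates would identify any generally sick line.

You should expect the knockouts and the gene-retaining transformant to give about the same ratio of pathogen to soybean DNA, with some scatter between lines and no consistent knockout deficit. They will probably be near the wild type too. If all five fall somewhat below it together, that points to a cost of transformation.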